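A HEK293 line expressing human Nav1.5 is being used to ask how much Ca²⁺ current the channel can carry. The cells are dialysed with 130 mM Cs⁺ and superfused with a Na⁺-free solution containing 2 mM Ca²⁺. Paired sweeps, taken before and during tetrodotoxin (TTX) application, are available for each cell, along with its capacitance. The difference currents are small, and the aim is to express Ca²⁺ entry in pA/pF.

Internal Cs⁺ outnumbers external Ca²⁺ by 65 to one, so even slight Cs⁺ permeation matters. Taking inward current as negative, the sweeps contain:

I(before) = I(Ca) + I(Cs) + I(background)

I(TTX) = I(background)

Their difference is therefore I(Ca) + I(Cs). The positive Cs⁺ term shrinks the apparent Ca²⁺ current and may overturn it. One equation cannot yield two unknowns, so the existing sweeps cannot answer the question.

To make I(Cs) zero, fill the pipette with an impermeant cation. Use 150 mM N-methyl-D-glucamine (NMDG), 4 mM Mg-ATP and 5 mM EGTA, titrated with HCl to pH 7.3, and exclude Cs⁺, K⁺ and Na⁺ from both sides. From −100 mV, apply steps between −90 and −25 mV, then repeat with at least 10 µM TTX. Now:

Ca²⁺ current density = [I(before) − I(TTX)] / capacitance.

Nav1.5 lines do show outward currents, but unmasking by NMDG rests on limited work in mouse myocytes. Test it in your line by recording with each internal solution. If Cs⁺ was hiding influx, its removal should make the difference more inward.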